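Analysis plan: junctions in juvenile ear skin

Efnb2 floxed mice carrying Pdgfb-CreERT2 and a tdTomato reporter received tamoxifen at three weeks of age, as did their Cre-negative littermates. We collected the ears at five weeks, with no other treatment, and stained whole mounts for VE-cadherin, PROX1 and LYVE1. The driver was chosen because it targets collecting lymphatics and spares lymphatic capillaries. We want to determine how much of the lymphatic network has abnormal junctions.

We will score capillaries as well as collectors, comparing each with the same segment in tamoxifen-treated littermates. Severe collector damage can disorganize buttons in untargeted capillaries within two weeks, without any added challenge. Scoring only tdTomato-positive vessels could therefore underestimate the phenotype, and unlabeled mutant capillaries will not serve as a baseline.

Segments will be assigned by blind ends, valves and network position, since mutant collectors can acquire LYVE1. Collector junctions will be classed as linear, thick or reticular, jagged, or discontinuous. For buttons, we will measure length, spacing and orientation against control ranges, looking for irregular patterns. Fractions will be compared per mouse.

Before calling a capillary defect secondary, we will confirm that its cells are unrecombined. Additional mice will show whether collector damage comes first and whether tracer drainage is impaired. Finding the same defect after pan-lymphatic deletion would not establish a cell-autonomous role.

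The evidence for this capillary effect is limited to images, so we assume no particular affected fraction and treat impaired flow as a hypothesis.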